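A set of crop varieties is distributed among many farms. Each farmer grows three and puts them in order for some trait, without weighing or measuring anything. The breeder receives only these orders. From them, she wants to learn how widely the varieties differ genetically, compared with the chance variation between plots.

Suppose each plot has an unseen value, its variety mean m plus normal error of variance one. Farmers report the order of these values. This is the Thurstonian model, under which variety i beats j with probability Φ(z), where z = (mi − mj)/√2 and Φ is the standard normal distribution function.

With φ the normal density, one comparison supplies information φ(z)²/[2Φ(z)(1 − Φ(z))] about the difference. This approaches zero as the gap widens, because large and enormous gaps both produce unbroken wins.

Fit the means with one fixed at zero, and invert the observed information for covariances. Obtain quasi-variances q by minimizing Σ[log(qi + qj) − log Var(mi − mj)]² over pairs. To separate genetic spread from estimation error, fit mj = intercept + gj + ej by REML, with g random and weights 1/q.

Vanishing information means huge q, so the outermost varieties barely count, and the SD of g tends to be underestimated. Simulations of limited scope put the danger at around twice the residual SD. Allow about 30 farms per variety below that and possibly over 100 above it, and check by simulating your own design.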